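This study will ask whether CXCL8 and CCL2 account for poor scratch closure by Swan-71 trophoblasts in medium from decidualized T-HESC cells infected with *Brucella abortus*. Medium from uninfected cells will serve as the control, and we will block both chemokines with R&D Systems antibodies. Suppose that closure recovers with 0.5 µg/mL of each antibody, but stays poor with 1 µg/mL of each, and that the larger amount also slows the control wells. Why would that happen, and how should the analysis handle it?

**Expected behavior.** This pattern is established in this system. The lower dose of the pair restores closure, while twice as much gives no rescue and impairs control cells. An analysis resting on the higher dose would wrongly dismiss both chemokines.

The likeliest reason is that trophoblasts need some CXCL8 and CCL2 to migrate but are slowed by a surplus. Modest blocking would trim the surplus, and heavier blocking would take away the baseline too. An unwanted effect of the preparations, such as a contaminant, has not been excluded.

**Procedure and analysis.**

1. The primary condition will be both antibodies at 0.5 µg/mL each. The pair at 1 µg/mL each will serve only to document the dose effect.
2. Each antibody will also be tested alone at 0.5 and 1 µg/mL.
3. Every condition will be run in both infected-cell and control medium, alongside antibody-free wells and isotype controls matched for total antibody.
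4. Antibodies will be preincubated with the medium for 1 hour and left in throughout the 18-hour assay.
5. Percent closure will be calculated as 100 × (initial open area − final open area) / initial open area.
6. Rescue will be judged against control medium without antibody. Matching a control that the antibody has slowed will not count as recovery.

**Interpretation.** Failure of one antibody at 0.5 µg/mL will not exclude its target, since the pair can work where either alone fails. One antibody at 1 µg/mL can rescue medium from heavily infected cells but also slows the control, so we will report both effects together. If the isotype slows cells, we will change the reagent. An inert isotype will not establish baseline loss, because it may lack a harmful ingredient present in the specific antibodies.

We will conclude that the chemokines contribute if the low-dose pair restores closure to the unblocked control level and its isotype does not.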